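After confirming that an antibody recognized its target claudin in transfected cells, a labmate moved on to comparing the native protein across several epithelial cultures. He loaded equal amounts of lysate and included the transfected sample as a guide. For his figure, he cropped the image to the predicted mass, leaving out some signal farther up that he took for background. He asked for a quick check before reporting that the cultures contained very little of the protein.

The crop assumes that native and transfected protein migrate together, and nothing here has tested that. Many claudins do run as monomers, but some remain assembled during SDS-PAGE. Claudin-23, for example, can run at about 32 kDa after transfection and about 130 kDa natively, although that rests on a single colonic line and antibody. His discarded signal could be the target.

The deciding experiment is depletion in his own epithelial cells. He needs a knockout with its parental control, or two independent knockdowns with a non-silencing control, harvested at matching confluence and differentiation. He should probe and view entire lanes, from around 15 to 250 kDa. Bands that diminish are the ones to measure, however far they lie from the transfected band. Those that persist despite effective depletion are probably background. Junctional immunostaining should also fade.

If an upper band passes, he should call it a knockdown-sensitive band consistent with an SDS-stable oligomer, giving its apparent mass and how the samples were lysed, reduced and heated.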